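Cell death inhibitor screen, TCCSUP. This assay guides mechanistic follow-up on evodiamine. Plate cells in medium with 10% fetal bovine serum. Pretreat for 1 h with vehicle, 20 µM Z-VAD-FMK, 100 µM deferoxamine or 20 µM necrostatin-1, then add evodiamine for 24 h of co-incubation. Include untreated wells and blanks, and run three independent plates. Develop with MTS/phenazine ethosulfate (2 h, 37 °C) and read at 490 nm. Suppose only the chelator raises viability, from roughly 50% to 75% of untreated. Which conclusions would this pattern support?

MTS reports the total reducing activity in a well, reflecting both cell number and metabolism. Deferoxamine at 100 µM could lower this through iron starvation, but that cost would tend to hide protection and cannot itself create a 25-point gain. Its iron complex absorbs at 490 nm, yet the few micromolar iron supplied by serum would add roughly 0.01 absorbance units at most, far too little.

The more relevant question is whether rescue could occur without ferroptosis. Iron chelation also slows DNA synthesis, which could keep cells from reaching the mitotic arrest that evodiamine causes. Living but arrested cells could plausibly read near 75% after 24 h, so this limits how specifically the protection can be interpreted.

The pattern supports a partly iron-dependent loss of viability, making ferroptosis a reasonable lead without establishing it. It gives no evidence that caspases or RIPK1 are required, although failed rescue does not exclude their involvement. Follow-up should test ferrostatin-1 or liproxstatin-1 with a direct death readout and C11-BODIPY oxidation, including inhibitor-only wells. Lipid oxidation and death that are both suppressed by these agents would support ferroptosis, whereas protection by deferoxamine alone would direct attention to the cell cycle or another iron-dependent process.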